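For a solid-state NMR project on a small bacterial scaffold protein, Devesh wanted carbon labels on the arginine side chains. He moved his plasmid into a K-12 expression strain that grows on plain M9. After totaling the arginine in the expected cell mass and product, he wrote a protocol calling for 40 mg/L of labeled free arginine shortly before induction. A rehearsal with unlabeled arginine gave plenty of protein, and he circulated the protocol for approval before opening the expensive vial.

The rehearsal shows only that the protein expresses. This strain makes arginine, and Devesh cannot count on feedback inhibition to keep that supply out of his product. In ordinary E. coli, labeling rises sigmoidally with dose: expect little at 40 mg/L and more than 85% at 80–120 mg/L, roughly double what his total suggests.

He should provisionally specify 100 mg/L. Because results differ among laboratories and the threshold may shift with strain, he should first measure incorporation in small cultures spanning 40–160 mg/L, fit a sigmoid, and adopt the lowest dose on the plateau.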